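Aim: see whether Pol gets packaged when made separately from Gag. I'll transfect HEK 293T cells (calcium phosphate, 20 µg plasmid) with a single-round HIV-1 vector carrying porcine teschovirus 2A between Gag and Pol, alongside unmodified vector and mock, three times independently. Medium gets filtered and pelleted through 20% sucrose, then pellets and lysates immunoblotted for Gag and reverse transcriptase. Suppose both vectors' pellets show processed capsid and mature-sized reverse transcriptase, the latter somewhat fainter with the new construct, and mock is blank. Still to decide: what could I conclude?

Your interpretation depends on where the pelleted reverse transcriptase came from, so I would first consider the handling. Calcium phosphate can stress cells and carry adsorbed protein, filtration passes small vesicles, and sucrose does not exclude them all. Some free Pol could therefore pellet without being packaged, which a blank mock cannot test. That is probably a minor contribution, since processed capsid fits with active protease inside particles.

The larger problem is the 2A peptide. Besides separating proteins, it acts as an ordinary linker whenever the ribosome fails to skip. Porcine teschovirus 2A is efficient, but a rough expectation is that a few percent to a tenth of the product remains fused. That would often be negligible, except that normal HIV-1 makes Gag–Pol by frameshifting in only about 5% of translations. With Pol now in frame behind Gag, a few percent of failed skipping supplies about as much fusion protein as your unmodified vector makes.

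That fusion would enter particles through its Gag portion, bring in protease and yield processed capsid and mature reverse transcriptase. Processing erases the evidence of its origin, because p66 and p51 are the same size by either route. A somewhat fainter band is thus just what you could get with no packaging of separate Pol at all. Even an absent fusion band in lysates would be weak reassurance while protease is active.

You could conclude that the construct releases particles containing processed Pol products, but not that separately made Pol is packaged. Residual Gag–2A–Pol could explain the whole result. Repeat with inactive protease or a protease inhibitor in both vectors, and see whether the pellets contain fused precursor or free Pol. For a direct test, express Gag without its frameshift and Pol from separate constructs, including a Pol-only control for Gag-independent pelleting.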